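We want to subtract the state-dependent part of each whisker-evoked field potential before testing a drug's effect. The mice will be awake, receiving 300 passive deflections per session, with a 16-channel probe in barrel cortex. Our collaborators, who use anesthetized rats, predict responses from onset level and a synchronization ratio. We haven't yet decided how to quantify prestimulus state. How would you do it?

Take care when borrowing a measure from people who work in a different regime. Its boundaries reflect what varies in their system, and any correction based on it leaves behind the variation that it cannot see.

Your collaborators' ratio is likely to be the customary 1–5 Hz over 1–50 Hz. In awake barrel cortex that underpredicts responses, probably because waking states differ up to about 20 Hz. You would leave removable scatter in the data, and might miss a small drug effect.

Use one channel near layer 4, as more add nothing. Take onset level and the spectrum of the preceding two seconds, and let each recording determine its numerator band. Reserve 30% of drug-free trials, and choose by five-fold cross-validation on the rest, trying several lower limits from 1 Hz and upper limits from 5 to at least 40 Hz. Confirm the prediction on the reserved trials before subtracting. If you cannot tune, start with 1–27 Hz.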